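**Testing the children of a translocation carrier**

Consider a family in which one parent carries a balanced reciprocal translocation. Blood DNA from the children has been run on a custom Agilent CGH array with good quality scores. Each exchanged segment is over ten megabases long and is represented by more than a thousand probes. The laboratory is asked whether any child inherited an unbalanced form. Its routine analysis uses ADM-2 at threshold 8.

An interval's score rises with its amplitude and with the square root of its probe count. Strict thresholds consequently lose real variants of a few probes while admitting long, shallow artifacts. Where such small variants matter, analysts call leniently and then filter on probe amplitude.

In this family, each segment exceeds a thousand probes, so an imbalance will score many times higher than 8. The routine setting is appropriate. Apply it, look for a terminal gain on one partner chromosome with a terminal loss on the other, and confirm by FISH or karyotyping.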